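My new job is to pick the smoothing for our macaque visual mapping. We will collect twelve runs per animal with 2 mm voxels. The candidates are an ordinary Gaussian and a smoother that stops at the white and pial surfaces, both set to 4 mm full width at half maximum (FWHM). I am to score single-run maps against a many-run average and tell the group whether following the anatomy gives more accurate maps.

Two arms will only tell me which smoother is better, and both could be doing harm. In human motor maps with 4 mm voxels, both lose to no smoothing on overlap and absolute error at 6–12 mm. That is for uncorrected maps and an unsmoothed reference containing the scored runs, which may tilt things toward less smoothing. I can't assume the same ranking in monkeys, so I need to measure it.

First, I'll add unsmoothed data as an arm and run each smoother at 2, 4, 6 and 8 mm.

Second, I'll score six runs and build the unsmoothed reference from the other six, so that they share no noise.

Third, I'll compute Dice overlap at a fixed threshold, which is twice the shared active voxels divided by the sum of the two active counts. I'll also compute mean absolute error and correlation. Smoothing shifts z-values, so correlation can improve while the other two worsen. We care about the extent of each area, so Dice will decide.

Fourth, I have to deal with unequal averaging. Our voxels are about as wide as the cortex is thick, and a smoother that cuts connections at the surfaces averages fewer of them at the same FWHM. Some of any lead might come from that alone. I'll generate white noise on each animal's own grid, smooth it both ways at one FWHM, and compare the variance left in gray matter. Similar variances mean that matching FWHM is adequate. If the constrained variance is higher, I'll narrow the Gaussian until they agree and rescore against the independent reference. Real noise is spatially correlated, so this match is approximate.

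Finally, any inference on constrained maps gets permutation tests, since random-field assumptions probably fail there.

If the lead disappears, I'll attribute it to smoothing less and take whichever of the narrower Gaussian and no smoothing has the better Dice. If it remains, I'll credit anatomy and recommend constrained smoothing only at widths that also beat the unsmoothed maps.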